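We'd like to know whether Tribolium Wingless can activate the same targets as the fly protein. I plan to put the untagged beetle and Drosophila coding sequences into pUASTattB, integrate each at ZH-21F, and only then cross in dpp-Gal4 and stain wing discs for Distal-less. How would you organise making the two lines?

The natural first move is to inject both plasmids and reinject whichever fails. But fly Wg in pUASTattB can kill the recipients as larvae or pupae without any Gal4, and then reinjection, dilution and low temperature are no remedy. Other labs do obtain functional lines with it, so you will need to watch survival yourself.

Use pJFRC81-Insulated-GGA at ZH-86Fb for both genes, which keeps them comparable. Fly Wg gives a working line there, though you must keep it balanced. The beetle protein might pose the same danger, and I would treat its rescue as something to test.

Inject 200 to 300 embryos for each gene and for a matching GFP construct, then score larvae, pupae, adults and founders. If the beetle group dies far more often than the GFP group and leaves no founders, a removable stop cassette or the Drosophila synthetic core promoter is worth a try, with the fly gene rebuilt to match. Check homozygous viability and driven and undriven expression before staining for targets.

Go ahead with all three inserts in the insulated vector at ZH-86Fb.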